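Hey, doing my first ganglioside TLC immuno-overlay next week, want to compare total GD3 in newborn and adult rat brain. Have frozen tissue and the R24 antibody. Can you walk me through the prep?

I'd extract total lipids, enrich the gangliosides, and run both ages beside GD3 standards on one plate. Use at least three animals per age, matching brain regions.

1. Homogenize about 100 mg of weighed tissue in 0.3 mL cold water. Add 1.07 mL methanol, then 0.53 mL chloroform, using glass in a hood. Mix for 30 minutes, spin, re-extract the pellet with chloroform/methanol/water (4:8:3), and pool.

2. Add water to reach 4:8:5.6, spin, and keep the upper phase.

3. Load onto a conditioned C18 cartridge, wash with water, elute with methanol, and dry under nitrogen. Redissolve in 100 µL chloroform/methanol (1:1).

4. R24 recognizes O-acetylated GD3 poorly, and this form is prominent in developing brain. For total GD3, treat a dried aliquot with 0.1 M NaOH in methanol for an hour at 37°C, neutralize, dilute with water, and desalt again. Restore its original volume.

5. Apply 0.5, 1 and 2 mg tissue equivalents as 5 mm bands on aluminum-backed silica HPTLC plates, alongside roughly 10 to 250 ng GD3. Develop in chloroform/methanol/0.2% aqueous calcium chloride (50:45:10) in a saturated tank. Cut off duplicate lanes, loaded more heavily, for resorcinol staining.

6. Dry thoroughly, dip for about a minute in 0.1% polyisobutylmethacrylate in hexane, and air-dry. Practice on a spare plate, since too little coating lets silica flake and too much masks antigen.

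7. Block with 1% BSA in PBS for 30 to 60 minutes. Add R24, starting at 5 µg/mL, overnight at 4°C. Wash gently in PBS without Tween, which can strip gangliosides.

8. Incubate for an hour with an HRP secondary that recognizes mouse IgG3, wash, and develop with ECL. Include a secondary-only strip.

Quantify within the standards' linear range, summing both bands if GD3 runs as a doublet. Expect GD3 to make up a much larger share of newborn gangliosides. Since newborn brain contains more water, save some homogenate and report per milligram protein as well as wet weight.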